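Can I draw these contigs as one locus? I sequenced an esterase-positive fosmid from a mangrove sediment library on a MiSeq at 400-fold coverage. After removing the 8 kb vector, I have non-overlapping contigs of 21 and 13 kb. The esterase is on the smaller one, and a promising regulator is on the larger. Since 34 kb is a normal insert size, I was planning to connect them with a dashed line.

Keep them separate until you have long reads spanning each entire backbone into unique DNA on both sides, backed by a diagnostic digest. Your circle could run vector, first insert, vector, second insert. Short reads collapse the identical vector copies, and removing vector hides the evidence. Your total is no reassurance, because one backbone gives 42 kb and two give 50 kb, both within lambda's packaging range of roughly 38 to 52 kb. The regulator and esterase might come from different organisms, so report their linkage as unknown for now.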